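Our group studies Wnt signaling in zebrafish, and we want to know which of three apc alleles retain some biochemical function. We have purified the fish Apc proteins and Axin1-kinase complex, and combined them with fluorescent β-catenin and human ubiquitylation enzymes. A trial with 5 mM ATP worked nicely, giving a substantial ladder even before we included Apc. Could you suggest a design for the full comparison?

The usual design runs every enzyme at full activity, but that understates what Apc contributes. Your Axin1 complex already drives substantial modification, so a partly functional allele could be indistinguishable from a null.

Make phosphorylation harder by including a partially inhibitory dose of CHIR-99021 throughout the comparison. Apc accelerates phosphorylation, and reactions containing it withstand GSK3 inhibition better than those without it.

Begin around 5 µM and 30 minutes. These settings are unverified for fish proteins, so pilot 0 to 20 µM with and without wild-type Apc, stopping at 15, 30 and 60 minutes. Keep DMSO equal and add ATP last. Pick the greatest fold stimulation at which the baseline is quantifiable and substrate remains. Retitrate whenever ATP or kinase levels change.

Test all alleles at that dose on three independent occasions. Measure the fraction of β-catenin carrying more than two ubiquitins, subtract the no-Apc fraction, and divide by the corresponding wild-type difference. Omit the Axin1-kinase complex for your negative control. Finally, check that a phosphodegron immunoblot tracks ubiquitylation and that the order holds at 60 minutes.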